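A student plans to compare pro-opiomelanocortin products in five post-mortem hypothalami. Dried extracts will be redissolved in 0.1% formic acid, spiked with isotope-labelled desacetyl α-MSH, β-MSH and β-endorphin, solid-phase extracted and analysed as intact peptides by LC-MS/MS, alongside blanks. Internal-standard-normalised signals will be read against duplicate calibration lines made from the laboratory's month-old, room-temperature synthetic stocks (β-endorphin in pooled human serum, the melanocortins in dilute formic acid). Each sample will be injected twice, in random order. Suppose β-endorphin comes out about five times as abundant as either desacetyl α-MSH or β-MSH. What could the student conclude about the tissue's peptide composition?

Comparing different peptides depends on each calibration standard containing its stated amount of intact peptide. That is doubtful here. Serum contains active peptidases, which can cleave β-endorphin over roughly hours to days, so a month at room temperature is likely to destroy much of it. The melanocortins in dilute formic acid may undergo some methionine oxidation, but they face no comparable proteolysis. The losses will therefore be unequal.

An intact-peptide assay does not count the fragments. Degraded calibrators give too little signal per nominal amount, making the line too shallow and the calculated tissue β-endorphin too high. If a fifth of the standard remained, equal tissue concentrations would appear as exactly the fivefold excess proposed, and the real loss could be greater.

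The labelled standards correct for extraction losses and ion suppression, but cannot correct for degradation before they were added. Duplicate lines, repeat injections and all five hypothalami would share the same bias, so good agreement would offer no reassurance.

The student could conclude that all three peptides are detectable, assuming clean blanks, but not that β-endorphin is five times as abundant, or even the most abundant. The extracts should be measured against fresh standards of known peptide content, prepared in a protease-free matrix and processed promptly, before any molar ratio is reported.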